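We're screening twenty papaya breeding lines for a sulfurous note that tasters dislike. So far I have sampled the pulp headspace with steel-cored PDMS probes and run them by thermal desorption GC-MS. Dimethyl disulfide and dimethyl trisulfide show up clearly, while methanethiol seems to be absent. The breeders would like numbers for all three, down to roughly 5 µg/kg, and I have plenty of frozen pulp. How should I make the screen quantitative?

Don't record those methanethiol results as zeros yet. A probe built on steel can overlook even hundreds of µg/kg, and switching to a carbon-containing phase is no assurance of a cure. Some of your trisulfide may also be an artifact. Thiol oxidation at the metal would account for both, but it is only a hypothesis.

Settle the sampler first. Set your probe against a thin-film SPME device sharing its vial with a single glass-jacketed PDMS stir bar. The film offers a large surface and the bar adds capacity, so together they usually beat either alone. Experience elsewhere is mixed, which makes your own papaya the deciding test. Run plain pulp and pulp given about 10 µg/kg of methanethiol and no other analyte. You want a clear thiol peak with no gain in polysulfides. Look closely, since its response is some 70 to 100 times smaller than theirs.

To run the pair, clean both pieces for one hour under nitrogen at 230 °C, extending that to three hours between samples. Mount them at a reproducible depth over 3 g of pulp and internal standard in a closed 20 mL vial. Incubate at 40 °C for 150 minutes. Keep the pulp still, which might limit oxidation, though that hasn't been tested. Check the timing across 60 to 180 minutes, going no longer once signals stop growing or replicates start spreading.

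Load film and bar into the same tube. A usable, unoptimized program is splitless desorption at 50 mL/min, with 30 °C for 1.5 minutes, then 100 °C/min up to a five-minute hold at 240 °C. Collect on Tenax TA at −10 °C and release at 240 °C for five minutes, splitless, into a 60 m wax column.

Finally, calibrate in papaya. Divide the standard deviation of the bottom standard's response by the slope, then multiply by three for the detection limit and ten for the quantitation limit. Verify with spikes before ranking any lines below 5 µg/kg.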